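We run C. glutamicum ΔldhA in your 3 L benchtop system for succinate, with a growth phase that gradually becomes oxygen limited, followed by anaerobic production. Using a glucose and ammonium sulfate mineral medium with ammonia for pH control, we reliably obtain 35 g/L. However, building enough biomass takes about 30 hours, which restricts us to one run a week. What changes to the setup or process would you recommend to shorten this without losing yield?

I'd keep growth fully aerobic for longer, use a bigger inoculum and test urea, which could plausibly bring this phase down to 15 to 20 hours.

- Inoculate to an OD of 2 to 3 from an exponential seed.
- Hold DO at 30% with stirring, then airflow, then oxygen enrichment, and keep glucose available.
- Try 5 g/L filter-sterilised urea alongside the ammonium sulfate, with acid ready for an early pH rise. Oxygen-limited ΔldhA cells can grow poorly without it, possibly because they draw less ammonia through pH control or need its CO2.
- Include 0.2 mg/L biotin and 30 mg/L protocatechuate, adding 2 to 5 g/L yeast extract if purification allows.
- Near your usual biomass, taper aeration over three to five hours. Keep this transition, because it adapts the cells for anaerobic production.

Leave the production conditions unchanged and compare acetate and succinate yields per gram of glucose, lengthening the taper if succinate falls. If turnaround is still too slow, try recycling the cells into fresh production medium with bicarbonate.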